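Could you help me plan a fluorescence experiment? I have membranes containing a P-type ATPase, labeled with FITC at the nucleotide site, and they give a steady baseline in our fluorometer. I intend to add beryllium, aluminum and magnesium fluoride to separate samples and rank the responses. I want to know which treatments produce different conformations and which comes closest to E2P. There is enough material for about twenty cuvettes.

Drop aluminum fluoride from the ranking. It can quench FITC strongly and nonspecifically, swamping conformational signals of under a tenth of baseline and mimicking a distinct state. Unlabeled membranes and fluoride-free blanks will miss this, because neither brings dye and complex together. Examine that state structurally, and anchor the other two to true E2P.

1. Stir about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂, pH 7.0, at 37 °C. Excite at 495 nm and read at 515 nm.
2. Form E2P with 5 mM MgCl₂ and 5 mM phosphate.
3. In fresh cuvettes, test 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF. Record for at least seven half-times.
4. Calculate 100 × (plateau − baseline)/baseline, corrected for dilution and drift. Compare sign and size with E2P.

The evidence comes from the gastric pump, so try each complete mixture on free dye and denatured labeled membranes while watching pH. Reinstate aluminum only if neither responds at a fully inhibiting concentration.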